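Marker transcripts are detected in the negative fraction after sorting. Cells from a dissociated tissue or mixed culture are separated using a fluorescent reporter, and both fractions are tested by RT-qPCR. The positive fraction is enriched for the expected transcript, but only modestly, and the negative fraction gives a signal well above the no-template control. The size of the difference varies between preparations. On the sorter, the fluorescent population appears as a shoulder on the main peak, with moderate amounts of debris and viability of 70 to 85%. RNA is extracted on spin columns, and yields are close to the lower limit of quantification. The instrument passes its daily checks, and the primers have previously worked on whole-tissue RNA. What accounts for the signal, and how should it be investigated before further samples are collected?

The likeliest source is reporter-positive cells in the negative fraction, because a shoulder cannot be separated cleanly. Set gates against a reporter-negative control, leave a wide gap between them, and exclude doublets and dead cells.

Ambient RNA from damaged cells comes next, and is reduced by gentler dissociation and extra washes. Genomic DNA can also contribute, requiring DNase treatment or intron-spanning primers. Low input magnifies the variation, so sort equal numbers directly into lysis buffer.

Begin with existing RNA, running no-RT controls, melt curves and a reporter assay. No-RT signal indicates DNA, while reporter transcript in the negatives suggests carryover or cells not yet fluorescent. Then reanalyse both fractions from one pilot sort and test its cell-free supernatant. If clean negatives still express the marker, the reporter probably misses some expressing cells. Some reporters trail a newly induced marker by days, which tighter gates cannot fix. Check by antibody co-staining or in situ hybridisation at your exact harvest time. If many negatives stain, validate a later harvest or sort on the marker protein itself.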